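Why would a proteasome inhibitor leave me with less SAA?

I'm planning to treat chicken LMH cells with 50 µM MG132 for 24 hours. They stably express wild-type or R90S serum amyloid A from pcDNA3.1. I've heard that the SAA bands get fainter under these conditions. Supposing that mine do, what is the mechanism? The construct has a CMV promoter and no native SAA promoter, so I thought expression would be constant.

Best answer: You heard correctly. That treatment lowers the mRNA of both versions. R90S protein declines severalfold in lysate and more than tenfold in medium, while wild type becomes too faint to quantify dependably.

At least part of the protein loss comes from having less message to translate. Why the message falls remains an open question. CMV suppression, a broader disturbance of transcription, faster mRNA decay and toxicity from a day at that dose are all candidates. Endogenous NF-κB mRNA stays level against GAPDH, but that doesn't identify the cause or tell you about NF-κB activity.

You can design the experiment without settling this. Run SAA RT-qPCR on DNase-treated RNA for each blotted condition, including vehicle, and check viability and raw reference Ct values at equal input. I'd try 1–10 µM for 2–8 hours first, blotting lysate and confirming polyubiquitin accumulation, though the mRNA may still drop. Wherever it does, stop using band strength as evidence for or against proteasomal degradation and do a short chase.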